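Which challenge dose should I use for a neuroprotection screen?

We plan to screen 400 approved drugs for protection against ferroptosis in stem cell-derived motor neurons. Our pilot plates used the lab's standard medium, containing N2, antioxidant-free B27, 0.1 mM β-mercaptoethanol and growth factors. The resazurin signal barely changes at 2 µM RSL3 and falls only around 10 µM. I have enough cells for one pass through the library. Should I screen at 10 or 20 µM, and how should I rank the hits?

Best answer: Hold off on both doses until you have repeated the pilot without β-mercaptoethanol (BME). That additive can suppress RSL3-induced ferroptosis even when the B27 lacks antioxidants. Inhibiting GPX4 directly, downstream of cysteine, does not make a drug immune to thiols in the medium. The death you force at 10 µM may be off-target, in which case real ferroptosis blockers could score as failures.

Findings on BME differ from lab to lab, so spend a plate checking your own system.

First, audit the recipe for additional thiols and antioxidants. Plate one differentiation at uniform density and make BME the only difference between two groups. Wash out the old medium and prepare the drug in the appropriate fresh medium. A one-to-one top-up would leave half the original BME concentration. Check that vehicle-treated neurons remain healthy after removal.

Next, treat both groups for 24 hours with thirteen twofold RSL3 concentrations starting at 2 µM, which takes you to about 0.5 nM. With separate blanks and vehicle wells for each medium, calculate viability as 100 × (treated − blank) / (vehicle − blank). The EC50 with BME over the EC50 without it gives the protection factor. It is only a lower bound if you must substitute the top dose for an EC50 that was never reached.

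Then choose the lowest dose that reliably kills most cells on the BME-free curve. It may be in the nanomolar range. Require rescue by 1 µM ferrostatin-1 at that dose, and confirm lipid oxidation with BODIPY-C11 in cells lacking GFP.

Finally, run the library in that same BME-free medium. Rank compounds by percent rescue, calculated as 100 × (compound plus RSL3 − RSL3 alone) / (vehicle − RSL3 alone). Include ferrostatin-1 on every plate, and retest the leaders in a fresh differentiation.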